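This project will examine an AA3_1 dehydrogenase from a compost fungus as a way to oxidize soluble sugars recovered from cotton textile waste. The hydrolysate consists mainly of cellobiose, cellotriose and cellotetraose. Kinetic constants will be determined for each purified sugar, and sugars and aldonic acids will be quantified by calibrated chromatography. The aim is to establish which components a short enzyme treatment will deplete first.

The primary outcome will be each sugar's fractional conversion, f, in partly reacted mixtures. Constants alone are insufficient because the related enzyme TmXdhA prefers longer chains in defined mixtures more strongly than its constants indicate. Whether this extends to our enzyme or to hydrolysates is open.

We will follow every sugar and acid in the hydrolysate, an equimolar blend and single-sugar reactions, in triplicate under treatment conditions, at 1, 3, 7 and 24 hours. Fully converted samples will not be used for ranking.

An equimolar cellobiose–cellotetraose pair will also be stopped near half conversion. A dehydrogenase-free control will measure background loss, and cellotetraose reacted alone will reveal hydrolysis. Provided hydrolysis is absent, we will compare ln(1−f_cellotetraose)/ln(1−f_cellobiose) with the corresponding kcat/KM ratio. A gap exceeding both uncertainties will rule out prediction from the constants, with no mechanism inferred. Close agreement with small uncertainties will permit their use for that pair under those conditions.

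The treatment time for the textile sugars will be chosen from the hydrolysate's own time course.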